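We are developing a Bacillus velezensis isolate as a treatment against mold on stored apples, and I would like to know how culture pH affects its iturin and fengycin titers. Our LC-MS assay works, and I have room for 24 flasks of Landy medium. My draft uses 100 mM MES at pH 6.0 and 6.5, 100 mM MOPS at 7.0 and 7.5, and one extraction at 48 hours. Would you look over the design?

Run the whole series in 100 mM MOPS, even though pH will wander a little more. Matching buffers to pKa changes two things at once, and buffers are not always inert. In B. subtilis, 100 mM MES can lower mycosubtilin about sixfold and depress surfactin too. If your isolate responds similarly, acidic conditions will look falsely poor. A blend would expose every flask.

I cannot say whether this carries over to your species and products, so build in the check. Allocate twelve flasks to the four MOPS conditions, three to MES at pH 6.5, and three to unbuffered medium at 6.5. If the matched MES and MOPS titers differ, grow pH-controlled cultures with and without MES to distinguish inhibition from drift.

Replace the single extraction with twice-daily measurements of pH, biomass and each product for at least 72 hours. In B. subtilis, surfactin can rise after 48 hours while mycosubtilin fades, so do not assume your two products peak together. Watch the pH 6.0 flasks closely, since holding that value would require a reactor.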